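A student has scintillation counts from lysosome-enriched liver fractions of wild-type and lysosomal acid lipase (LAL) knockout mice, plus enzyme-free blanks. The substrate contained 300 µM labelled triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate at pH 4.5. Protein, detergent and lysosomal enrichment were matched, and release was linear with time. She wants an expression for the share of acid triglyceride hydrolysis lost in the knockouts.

LAL reaches full activity only with negatively charged phospholipids, so phosphatidylcholine alone can conceal its absence behind other acid lipases. This substrate already contains two such lipids, and the ordinary comparison therefore holds.

Counts above blank are proportional to fatty acid released, which grows with time and protein. Each mouse's rate is thus v = (counts − blank)/(S × hours × mg protein), where S is recovered counts per nanomole of fatty acid. Averaging within genotypes gives the share lost as 1 − mean(v, knockout)/mean(v, wild type). She should report this with a confidence interval.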